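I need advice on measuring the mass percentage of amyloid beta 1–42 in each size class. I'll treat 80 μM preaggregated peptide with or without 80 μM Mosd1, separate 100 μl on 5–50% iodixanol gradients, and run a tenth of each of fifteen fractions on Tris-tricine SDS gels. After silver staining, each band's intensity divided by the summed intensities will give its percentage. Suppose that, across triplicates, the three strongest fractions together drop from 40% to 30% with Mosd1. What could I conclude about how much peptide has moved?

You could conclude that Mosd1 probably changes the distribution, but not that ten percent of the peptide has moved. Those percentages are shares of staining, and they won't convert to shares of mass.

The question is whether your bands fall within silver's narrow linear range, which typically ends at some tens of nanograms. Each gradient receives about 36 μg of peptide, so a tenth of each fraction averages roughly 240 ng per lane, with more in the peaks. Your strongest bands are therefore likely to be saturated. They could lose much of their peptide with little change in darkness, while faint bands darken readily and inflate the total you divide by. The true shift could differ substantially from ten points, and triplicates would simply reproduce the distortion.

Keep the gels as a qualitative picture. For mass percentages, fully disaggregate each fraction and quantify it by reversed-phase HPLC against amyloid beta standards. Include the bottom fraction and check total recovery against the input, so that lost peptide isn't mistaken for redistribution.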